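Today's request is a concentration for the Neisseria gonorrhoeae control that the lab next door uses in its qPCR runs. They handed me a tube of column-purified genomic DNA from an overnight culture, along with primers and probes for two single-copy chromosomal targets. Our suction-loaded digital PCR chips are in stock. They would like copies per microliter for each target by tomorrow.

Does it matter when this sample meets the reagents? It would if I were counting whole gonococci, which can lyse in PCR mix and disperse their targets before being partitioned. But this tube holds purified DNA, so there are no cells left to protect. I will premix as usual, load, seal and cycle, with a no-template control alongside. For each target, copies per well equals −ln(fraction of negative wells). Dividing by the well volume in microliters and multiplying by the total dilution, including dilution into the mix, gives their answer.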